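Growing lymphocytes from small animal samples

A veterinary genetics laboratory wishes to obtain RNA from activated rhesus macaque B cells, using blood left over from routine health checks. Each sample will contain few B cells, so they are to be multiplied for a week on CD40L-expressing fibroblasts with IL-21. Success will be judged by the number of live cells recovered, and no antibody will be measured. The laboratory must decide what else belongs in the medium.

The customary approach is to borrow a mouse recipe, including its IL-4, but that assumes a survival factor in one species serves the same purpose in another. In human blood B cells on CD40L fibroblasts with IL-21, IL-4 lowers both viability and yield. As little as 1 ng/mL reduces viability, and the loss is greater on a high-CD40L feeder clone than on a low one. Whether macaque cells respond alike is unsettled, so the working assumption is that IL-4 is a possible cost.

In the human system, the reason to accept that cost is IgE, which is forfeited without IL-4. Early IgE work therefore pairs the cytokine with low-CD40L feeders. A laboratory that only needs cells for RNA has no such reason.

Seed about 4,000 feeders per well in a 96-well plate, and add 1,000 B cells with 10 ng/mL IL-21 the following day. Renew half the medium, replenishing IL-21, on days 3 and 5. Leave IL-4 out throughout, and count and harvest the macaque cells on day 7.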